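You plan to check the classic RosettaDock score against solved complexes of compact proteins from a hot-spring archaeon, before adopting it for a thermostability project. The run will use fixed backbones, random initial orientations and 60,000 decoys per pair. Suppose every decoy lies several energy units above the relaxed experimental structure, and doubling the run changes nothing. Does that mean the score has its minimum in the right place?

**Meaning.** The score is not yet cleared. On fairly rigid complexes, even very large random-start runs can barely touch non-native funnels deeper than the native. The experimental structure needed no finding, so the comparison leans in its favour.

**Action.** Generate new competitors with the entire ReplicaDock protocol, which often exposes these funnels. For a cheaper search that reveals slightly fewer, make 54,000 ZDOCK poses and take the best 36,000. Refine the competitors, and run 1,000 identical refinements of the unbound monomers superimposed on the solved complex. Plot interface energy against interface RMSD for both.

**Check.** If a populated wrong funnel drops below the native, compare them again using bound backbones and equal refinement effort. This tests whether the native was merely disadvantaged.

**Decision.** Reject the score for that pair if the wrong funnel stays clearly deeper. Both searches can miss basins, so accept it only provisionally, when the native remains lowest with unbound backbones and independent searches populate the same regions. For ReplicaDock, compare trajectories sharing a cap setting. Otherwise, log the pair as inconclusive.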